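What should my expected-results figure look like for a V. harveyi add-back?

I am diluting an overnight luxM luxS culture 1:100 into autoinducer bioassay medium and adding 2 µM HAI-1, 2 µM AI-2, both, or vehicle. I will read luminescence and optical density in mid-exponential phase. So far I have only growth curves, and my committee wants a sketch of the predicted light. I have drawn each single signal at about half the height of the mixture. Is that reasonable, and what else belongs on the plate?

The light in these wells comes from three receptors feeding one phosphorelay. Any receptor lacking its signal keeps phosphorylating the relay, and even bound receptors are only partly inhibited. HAI-1 alone can therefore leave LuxR too low for much light.

The big correction is to draw HAI-1 at roughly 0.1% of AI-2, on a log axis. Your sketch could be over a hundredfold too high.

1. List the signals present at read time. Your strain retains CqsA, but its product, CAI-1, accumulates mainly around stationary phase. If unsure, test fluids collected during growth with signal-specific reporters.

2. Predict from a matching blend. Your HAI-1 wells resemble a luxS cqsA mutant, which makes only HAI-1 and is dark. Bright overnight "HAI-1 alone" wells may contain CAI-1 too.

3. Base the sketch on light measurements. Exoprotease responses and kinase inhibition do not predict this ratio.

4. Cross both signals at 0, 0.1, 0.25, 1, 5 and 25 µM. Expect AI-2 to level off above about 5 µM. At 0.1–0.25 µM AI-2, expect 0.1 µM HAI-1 to roughly double the light, with little gain from more.

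5. Calculate R = (light − blank)/optical density. A mixture is more than additive if R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

6. Use D-HAI-1, since the L-isomer is essentially inactive. Before blaming the stock for dark wells, see whether it boosts low-dose AI-2.

7. Read again at 14–16 hours, and compare a triple synthase mutant with and without a CAI-1 source.

Results differ between labs, and the CAI-1 explanation has not been tested directly, so check the ratio on a pilot plate. Some CAI-1 may be present even early. Do not reuse this sketch for overnight readings, spent medium or receptor mutants, where HAI-1 may induce strongly.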